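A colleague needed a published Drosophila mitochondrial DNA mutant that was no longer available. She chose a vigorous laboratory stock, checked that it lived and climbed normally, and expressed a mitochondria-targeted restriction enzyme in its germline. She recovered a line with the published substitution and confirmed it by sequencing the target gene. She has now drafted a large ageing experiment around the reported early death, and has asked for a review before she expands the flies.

Most people would do as she did, mutating a healthy stock and confirming the target. However, that does not establish that her flies will die early. A phenotype can depend entirely on a harmless variant in another mitochondrial gene, which her health checks could not reveal. CoI T300I, for example, kills adults within five days at 29 °C when CoIII residue 109 is leucine. With the proline found in most stocks, including tested w1118 flies, it leaves them essentially normal.

Before predicting anything, she should compare her culture's whole mtDNA coding region with that of the original mutant or its parent. If a required variant is missing, backcrossing to males cannot supply it, because mtDNA comes from the mother. She should then rebuild as follows.

1. Choose the original maternal lineage, or the closest match homoplasmic for any required variant. Genotype the actual cultures, including drivers.
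2. Carry that mtDNA through females in every cross, bringing in transgenes through males.
3. Confirm the mutation, any partner variant and homoplasmy in recovered lines.
4. Keep the donor or a silent mutant as a control, and backcross everything to one nuclear background.
5. Pilot the phenotype. If it is absent, recheck the partner site first, and keep any suppressed line for comparison.

If unexplained rescue follows the maternal line after backcrossing, she can map it. She would combine both genomes by cytoplasmic transfer and select recombinants with a germline enzyme that cuts each at a different position. This takes thousands of females, since only about 1–10% may yield recombinants. She would find the segment shared by rescued recombinants retaining the mutation, narrow it with a nearer cut, and cut away residual wild-type genomes. Remaking the mutation in a natural carrier would confirm the candidate.

Only one such pair is established here, so her allele may have no partner, and nuclear modifiers remain possible.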